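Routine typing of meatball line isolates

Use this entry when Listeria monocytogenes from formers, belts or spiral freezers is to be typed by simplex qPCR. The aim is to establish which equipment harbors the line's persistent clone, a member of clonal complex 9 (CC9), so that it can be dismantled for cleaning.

1. Accept only clear positives, starting with a local cutoff of Ct < 18, because signals from the wrong complex can pass Ct ≤ 25.
2. Retain CC9 negatives. Members of a CC9 clone can lack the target, lmo1118, and then test negative.
3. Test negative and intermediate isolates for the site's other complexes, since clear assignments reduce sequencing.
4. Check the remainder with prs/plcA qPCR to confirm the species.
5. Sequence every unassigned L. monocytogenes isolate to establish its complex and relatedness, and add equipment yielding clone members to the cleaning list.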